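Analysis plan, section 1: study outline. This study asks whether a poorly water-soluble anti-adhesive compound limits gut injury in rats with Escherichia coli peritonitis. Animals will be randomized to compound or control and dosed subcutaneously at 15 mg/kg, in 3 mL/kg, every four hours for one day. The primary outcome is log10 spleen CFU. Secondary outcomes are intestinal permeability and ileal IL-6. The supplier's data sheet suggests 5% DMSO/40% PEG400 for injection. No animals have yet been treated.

Bacterial burden and inflammation can respond to a vehicle as they do to a drug. PEG400 prevents Pseudomonas aeruginosa growth at the strength the supplier suggests, and the full mixture can lower organ counts, cytokines and permeability without being injected near the infection. A saline comparison would then exaggerate efficacy, while a vehicle comparison could understate it because less disease remains. Statistical adjustment cannot recover the masked benefit. Vehicle inactivity is therefore a precondition of this analysis and takes priority over ease of dissolution.

Support for this concern is limited to frequent dosing in one mouse model. Neither its relevance to E. coli in rats nor the inactivity of substitutes will be assumed.

1. The formulation will omit DMSO and PEG. The required concentration is dose divided by volume: 15 mg/kg ÷ 3 mL/kg = 5 mg/mL.
2. Dry compound will be stirred into 10–20% w/v sulfobutylether-β-cyclodextrin in sterile water. The solution will be checked for pH and tonicity, sterile-filtered when clear, and assayed for content and stability.
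3. Fallbacks will be hydroxypropylmethylcellulose suspension or corn oil, never administered intravenously.
4. The challenge strain will be grown in medium alone, with each excipient and with the complete vehicle, at equal nutrient levels. Partial slowing will count as activity.
5. Infected rats will receive vehicle or equal-volume saline by the planned route and schedule, with all outcomes measured. Acceptance requires each shift to be small relative to the expected drug effect, judged from its confidence interval against a margin fixed beforehand. A nonsignificant test alone will not suffice.
6. The main study will include saline, vehicle and compound arms. Compound versus vehicle will be the primary contrast, with vehicle versus saline reported alongside it.
7. Should DMSO or PEG be indispensable, cumulative exposure will be minimized and group sizes recalculated for the smaller achievable effect.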